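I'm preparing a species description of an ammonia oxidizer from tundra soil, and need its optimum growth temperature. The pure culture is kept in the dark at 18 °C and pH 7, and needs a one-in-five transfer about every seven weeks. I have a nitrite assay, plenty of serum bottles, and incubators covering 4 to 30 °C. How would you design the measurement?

Readers will take your number as a condition for indefinite growth, yet each of your cultures spans very few generations. Over so short a stretch, a treatment's immediate benefit can show while its delayed cost stays hidden. With warmth, reactions accelerate at once, whereas injury probably accumulates from division to division, although that explanation is untested.

One of your batches lasts seven weeks but contains barely more than two doublings. Ranking temperatures on that basis could put both the optimum and the upper limit too high, and anyone following your description might lose the strain.

Slow, cold-adapted ammonia oxidizers can lead early at a temperature where they later decline, even into the third passage, so build repeated transfers into the design. Start triplicates from one active culture on 1 mM ammonium, spaced 2–3 °C apart around and above 18 °C. Measure nitrite on day zero, then twice weekly in warm bottles and every two to four weeks in cold ones. Take each rate from the exponential slope of ln(nitrite) against time.

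Carry the early leader, its neighbours and an 18 °C control through at least three passages, at a fixed dilution and nitrite concentration. Publish the fastest temperature with stable rates as the optimum, and list transient activity separately. Start the coldest bottles now, since they may need a year.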